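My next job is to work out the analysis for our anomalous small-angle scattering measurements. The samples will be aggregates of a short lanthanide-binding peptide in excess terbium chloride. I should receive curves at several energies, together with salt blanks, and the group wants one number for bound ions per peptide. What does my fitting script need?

Above all, it needs somewhere to put terbium other than on the peptide. A homogeneous sphere lacks that option and comes out around tenfold high for such samples. My blanks won't fix this, since they remove only bulk solution scattering. I'll code three components within the sphere: water, peptide–terbium complex and peptide-free terbium chloride. The nonresonant, cross and resonant terms will share one fit. The two solute contributions can trade against each other, making the answer a model-based estimate. The number I send the group will come from the complex alone.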